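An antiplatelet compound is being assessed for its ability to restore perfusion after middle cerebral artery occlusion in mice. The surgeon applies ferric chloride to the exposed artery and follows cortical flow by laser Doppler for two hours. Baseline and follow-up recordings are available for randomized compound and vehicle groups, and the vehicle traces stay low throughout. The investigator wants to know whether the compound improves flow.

A flow benefit can be hidden when the artery is blocked with bare nylon, because removing that mechanical plug restores most perfusion without treatment. In that setting, the filament is coated with collagen to encourage lasting thrombosis. Here, ferric chloride has already produced a thrombus, and control flow stays low, so the compound has both a target and room to act.

Keep the model and analyse it as usual. Express each recording as 100 × signal / preocclusion baseline, compare the groups over the prespecified interval, and report the difference with its confidence interval.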